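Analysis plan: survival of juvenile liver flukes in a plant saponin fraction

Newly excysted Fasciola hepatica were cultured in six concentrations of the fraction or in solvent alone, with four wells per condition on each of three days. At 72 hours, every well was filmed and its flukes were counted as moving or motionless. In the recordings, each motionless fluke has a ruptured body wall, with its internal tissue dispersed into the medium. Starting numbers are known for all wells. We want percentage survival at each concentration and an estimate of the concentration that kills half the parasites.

Every motionless fluke in these recordings has physically broken apart, and that settles how to classify it. Movement counts overstate killing when a compound leaves parasites still but intact, because such juveniles can stay alive for days. Those animals would need an independent viability test, such as live/dead staining. Here, disintegration is already evidence of death that does not depend on movement, so the existing counts will be analysed as survival data.

1. Moving flukes will be classed as alive and motionless, ruptured flukes as dead. Each carcass will be counted once, however many fragments it has produced.

2. The two counts will be reconciled with the starting number for each well. Any fluke that cannot be accounted for will be listed as missing and left out of the denominator.

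3. Survival will be calculated for each well as 100 × live flukes / flukes examined. Raw counts will appear beside the percentages.

4. Treated wells will be compared with the 72-hour solvent controls from the same day. If controls show appreciable mortality, the model will include a background mortality term.

5. The proportion dead will be fitted against log concentration by binomial regression, with experimental day included and allowance made for extra variation between wells. Flukes that share a well will not be treated as independent replicates.

6. The concentration that kills half the parasites, the LC50, will be reported with its 95% confidence interval. If the tested range does not span 50% mortality, we will state that the LC50 lies above or below that range.

The methods section will define death as loss of movement with bodily disintegration and will include representative frames. Concentrations that produced this outcome will be described as flukicidal. The conclusion will apply to juveniles of this strain after 72 hours in culture, since adults would need separate testing.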